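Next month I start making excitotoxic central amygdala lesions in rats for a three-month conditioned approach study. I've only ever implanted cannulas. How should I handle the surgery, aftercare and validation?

I'd use bilateral ibotenic acid and pilot it in three or four rats, since sparing the basolateral amygdala is the hard part.

1. Prepare 10 mg/ml in PBS at pH 7.4 and freeze aliquots. Handle it as a neurotoxin.
2. Use isoflurane, as ketamine can blunt the lesion, with meloxicam (1 to 2 mg/kg) and local anesthetic.
3. For a 300 g rat, start around 2.3 mm posterior, 4.0 mm lateral and 8.0 mm below the skull at bregma.
4. Infuse 0.2 µl per side at 0.05 to 0.1 µl/min through a glass pipette or fine needle, then wait ten minutes. Check flow before each descent. Shams get vehicle.
5. Give warmth and saline, and watch for seizures for several hours, with a diazepam plan agreed with your vet.
6. Continue analgesia for two to three days, offer wet mash and weigh daily, as eating often dips. Allow two weeks and full weight recovery before food restriction.
7. Map neuron loss blind using NeuN, with preset criteria such as at least 50% loss on each side. Allow about a quarter extra rats for misses.

Examine pilots at one to two weeks. If damage spreads, reduce the volume, and if it's incomplete, use two smaller deposits. By three months the tissue will have shrunk, so measure surviving nucleus against shams.

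Losing this nucleus's inhibitory neurons can cause epilepsy weeks later in mice. The risk in rats is uncertain, so film transfers and sessions throughout. Follow up clonus, unexplained stillness or deaths with your vet and video-EEG, since seizures could pass for reduced approach.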